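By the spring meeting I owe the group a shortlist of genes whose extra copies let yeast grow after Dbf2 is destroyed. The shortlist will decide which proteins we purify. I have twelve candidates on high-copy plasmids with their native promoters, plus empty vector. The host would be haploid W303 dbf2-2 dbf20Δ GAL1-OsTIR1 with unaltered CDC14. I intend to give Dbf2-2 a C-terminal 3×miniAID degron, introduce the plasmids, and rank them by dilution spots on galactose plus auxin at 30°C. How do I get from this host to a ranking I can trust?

My ranking needs a host that lives until I induce it, and this one would not. In W303 lacking DBF20, dbf2-2 with either one or three C-terminal miniAID repeats is lethal uninduced. Inadequate release of Cdc14 phosphatase from the nucleolus is the main reason.

First I will bring in CDC14-TAB6-1, a dominant allele that holds Cdc14 less tightly there. It gives the three-repeat strain efficient growth while leaving it unable to proliferate on galactose plus auxin, which is the contrast I need.

Next I will add 3×miniAID-kanMX, select on G418 at 25°C, and sequence both the tagged dbf2-2 and the CDC14 allele. Clones and their untagged parent go onto glucose and onto 2% raffinose plus 1% galactose at 30°C, with and without 0.1–0.25 mM indoleacetic acid. I want a clone that fails solely on galactose plus auxin while its parent grows there.

Only then will I introduce the plasmids and rank growth against empty vector. All controls will carry CDC14-TAB6-1, and I will describe hits as rescuing in that background, since its Cdc14 is deregulated. I will check depletion by western blot in the host and in each hit, because a plasmid that merely hindered degradation would also give growth.

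Reading these notes, a benchmate might ask, "Why does the tag hurt before you've added anything? Wouldn't you do something different if it just left less protein around?"

The shortage of released Cdc14 is established, but how the tag produces it is not. It probably weakens the mutant kinase's activity, though it could instead reduce the amount of protein. CDC14-TAB6-1 acts downstream of either defect, and it rescues this strain whichever explanation is right. I will therefore build the host with it and choose proteins to purify from the hits in which Dbf2-2 is still depleted.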